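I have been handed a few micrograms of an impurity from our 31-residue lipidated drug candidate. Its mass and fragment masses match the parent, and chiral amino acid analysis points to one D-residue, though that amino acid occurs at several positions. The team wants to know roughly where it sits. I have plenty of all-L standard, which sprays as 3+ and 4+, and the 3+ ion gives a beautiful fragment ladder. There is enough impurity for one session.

I will isolate 4+. Fewer mobile protons make 3+ tempting, but it can fragment completely and still hide the site. I'll collect twenty HCD spectra per sample at 20% normalised energy, divide intensities by the matched fragment total, and subtract the standard. The strongest significant gain among doubly charged y ions, y(n), suggests residue 31 − n or the one before, so I'll report a three-residue window. Only central sites are likely to show, so a flat profile excludes nothing. The evidence covers just one peptide, so I'll confirm with a synthetic epimer.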